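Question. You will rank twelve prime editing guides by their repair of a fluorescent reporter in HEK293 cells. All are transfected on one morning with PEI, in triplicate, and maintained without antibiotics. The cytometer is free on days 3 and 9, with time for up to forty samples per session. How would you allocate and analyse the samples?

Model answer. The sessions are separated by growth of a mixed population. Wherever some members bear a burden, the rest gain ground. Thus Rhodopseudomonas bacteria can grow under kanamycin while most apparently lack the resistance plasmid, possibly because those without it are killed too slowly.

Here nothing restrains untransfected cells, while edited ones are probably set back by delivery toxicity. The repaired fraction falls after about 72 hours even for a neutral edit, so guides read only on day 9 would look unfairly weak.

I would read all 36 cultures in both sessions, rank within each day, and report retention as the late fraction divided by the early one. To distinguish a costly edit from costly delivery, I would follow sorted, recovered positives and negatives, mixed equally, for twelve days. Large losses would call for a less toxic reagent or an integrated, selectable editor. The latter should run from CAG rather than the CMV promoter, with expression confirmed before any guide is rejected.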